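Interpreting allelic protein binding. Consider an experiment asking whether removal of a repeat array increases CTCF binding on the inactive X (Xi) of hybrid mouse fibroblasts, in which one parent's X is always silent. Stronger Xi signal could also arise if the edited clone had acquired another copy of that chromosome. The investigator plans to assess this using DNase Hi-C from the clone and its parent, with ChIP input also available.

The customary approach treats all Hi-C pairs as coverage, but intrachromosomal pairs exaggerate the Xi by some 10–20%. Edited clones can be affected more than their parents, so dividing one by the other is unreliable. One might have a hunch that folding explains that difference, though library quirks are as good a bet.

Count only interchromosomal read ends instead. Within each library, divide the inactive-to-active X ratio by the equivalent parental ratio genome-wide. If this is near 1 and the ChIP input agrees, interpret the CTCF signal without a correction for Xi gain.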